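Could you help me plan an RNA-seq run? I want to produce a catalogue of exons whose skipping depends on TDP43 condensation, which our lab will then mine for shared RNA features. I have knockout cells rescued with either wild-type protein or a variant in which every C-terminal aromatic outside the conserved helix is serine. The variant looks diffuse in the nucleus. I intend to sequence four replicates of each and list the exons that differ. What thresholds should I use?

Change the mutant before choosing thresholds. Yours lacks the two tryptophans flanking the helix, which support exon skipping even though droplets form without them. Your catalogue would therefore mix tryptophan dependence with condensation dependence, however deeply you sequence.

1. Use the smallest sufficient substitution. Change only the phenylalanines in the C-terminal disordered segments to serine, retaining the tryptophans, tyrosine and helix. This blocks condensation and largely preserves skipping.
2. Build a separate tryptophan-only mutant, plus disordered-domain and RNA-binding deletions for calibration.
3. Verify condensation at matched nuclear concentrations and with purified full-length protein, with and without RNA.
4. Sequence stable lines at matched, near-physiological expression, alongside wild-type rescue and the knockout.

Exclude exons that the phenylalanine mutant rescues, even if your original variant fails on them. Treat exons that it cannot rescue as candidates only, since phenylalanines might also have other jobs. Defects in the tryptophan mutant point to a separate role. Existing evidence covers few targets in one cell line, so validate candidates by RT-PCR before searching for shared features.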